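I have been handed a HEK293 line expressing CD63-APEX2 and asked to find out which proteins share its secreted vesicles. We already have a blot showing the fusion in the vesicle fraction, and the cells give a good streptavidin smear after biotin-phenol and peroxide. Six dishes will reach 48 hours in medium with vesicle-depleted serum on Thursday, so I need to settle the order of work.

I must pellet the vesicles before labelling them. Adding reagents to the dish would label the cells but could leave the vesicles blank despite their enzyme, possibly because they are so dilute. Concentrating afterwards would not rescue them.

I'll remove the medium, clear it, ultrafilter about tenfold and precipitate with polymer. The intact, undisturbed pellet gets 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute, before quenching and lysis. I'll label the cells separately. Evidence for this is only qualitative, so I'll check my streptavidin smear against a no-peroxide pellet.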